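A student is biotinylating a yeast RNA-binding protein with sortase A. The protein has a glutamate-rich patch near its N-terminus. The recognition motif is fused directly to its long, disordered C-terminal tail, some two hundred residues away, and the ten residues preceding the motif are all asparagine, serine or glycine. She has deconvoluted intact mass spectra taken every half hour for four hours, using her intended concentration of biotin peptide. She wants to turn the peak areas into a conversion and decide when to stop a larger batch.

A hasty calculation from the product peak alone would confuse conversion with the amount injected, so we need a ratio.

Each protein molecule begins as substrate. Sortase cleaves the motif and forms an intermediate, which the biotin peptide resolves into product, or water into hydrolyzed protein. Call the respective areas S, P and H, each including its solvent adducts, such as acetonitrile at +41 Da. If these species ionize similarly, every area equals an amount multiplied by the same factor. Dividing cancels that factor:

Conversion = P / (P + S + H).

How quickly this rises depends partly on the enzyme engaging the motif. Acidic residues clustered in roughly the five preceding positions can slow the reaction despite disorder, and would warrant inserting a glycine. Here those positions are neutral. The glutamate patch lies at the other end of the chain, and the long tail leaves room for the enzyme.

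She should therefore keep her construct, plot the ratio against time, and stop the larger batch where the curve flattens.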